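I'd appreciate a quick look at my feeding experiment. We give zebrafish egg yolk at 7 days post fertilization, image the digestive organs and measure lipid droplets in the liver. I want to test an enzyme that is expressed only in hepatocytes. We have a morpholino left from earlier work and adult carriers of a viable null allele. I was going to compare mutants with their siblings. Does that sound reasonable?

Cross your carriers and compare homozygous mutants with wild-type siblings, as you intended. A shortcut exists for genes acting in the pinocytic enterocytes of the mid-intestine, where a 20 µM bath of ordinary morpholino, begun on day 6 and continued through feeding on day 7, gives partial knockdown. That depends on those cells taking up fluid from the gut lumen. Your enzyme is in hepatocytes, so this delivery route does not apply. Feed the clutch together, score liver droplets blind, and genotype each larva afterwards.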